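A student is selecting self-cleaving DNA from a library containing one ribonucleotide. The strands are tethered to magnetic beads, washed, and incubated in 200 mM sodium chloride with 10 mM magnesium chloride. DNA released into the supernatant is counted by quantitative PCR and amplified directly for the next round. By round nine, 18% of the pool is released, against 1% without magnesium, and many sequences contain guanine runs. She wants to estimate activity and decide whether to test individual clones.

Start from how a strand gets counted. On a urea gel, the product band contains cleaved strands plus any intact, guanine-rich strands that fold in carried-over salt and run fast. Gel selections therefore need chelation, desalting, heating and immediate loading.

Here, strands are counted when they leave a bead. Mobility plays no part, so that folding term drops out, leaving release = cleavage + background leakage. Assuming similar leakage in both tubes, magnesium-dependent cleavage is about 18% − 1% = 17%. She should keep her workup and go on to assay clones as usual.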